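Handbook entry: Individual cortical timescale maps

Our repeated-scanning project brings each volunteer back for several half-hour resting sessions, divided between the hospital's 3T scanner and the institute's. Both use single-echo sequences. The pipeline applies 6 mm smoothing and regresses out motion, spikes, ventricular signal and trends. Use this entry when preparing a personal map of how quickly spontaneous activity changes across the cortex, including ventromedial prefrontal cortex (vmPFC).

Most people begin by averaging decay maps over sessions, assuming that noise can only shorten a timescale. Near the sinuses, however, poor signal can behave like slow noise and inflate the estimate at every visit. Averaging preserves that bias. Steps 4 and 5 are the main protection.

1. Divide each voxel's temporal mean by its standard deviation to obtain temporal signal-to-noise ratio (tSNR). Save the mean early, because denoising removes it.
2. Calculate autocorrelation within each run through roughly 100 seconds, or until it flattens, so that the tail constrains the fit. Summarize regions by their median voxel value to limit the influence of outliers.
3. Fit A(t) = a·exp(−bt) + c and record the crossing of 0.1, which is ln[a/(0.1 − c)]/b. Mark cases with c ≥ 0.1, since they never cross. Confirm that other cutoffs tell the same story.
4. Plot crossing time against tSNR, then regress it on tSNR separately for each scanner and save the residuals. Be prepared for a vmPFC correlation near −0.7 despite nuisance regression. Other groups' results vary, so always inspect your own slope.
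5. Correlate the volunteer's residual maps between scanners, because what remains after adjustment could be mere noise. Describe agreement as reproducible without calling it neural, since the same sinuses went into both machines.
6. Compare vmPFC with that person's primary visual cortex, then repeat with voxels of similar tSNR. Emphasize which is slower, because absolute vmPFC times can double from one acquisition to another. The same holds for the persistence of spatial patterns.
7. Reprocess with other kernels and filters to learn how much depends on the pipeline. Heavier filtering or multi-echo denoising may weaken the association, and unsmoothed high-resolution data may reverse it. Remember that filters discard slow neural signal too.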